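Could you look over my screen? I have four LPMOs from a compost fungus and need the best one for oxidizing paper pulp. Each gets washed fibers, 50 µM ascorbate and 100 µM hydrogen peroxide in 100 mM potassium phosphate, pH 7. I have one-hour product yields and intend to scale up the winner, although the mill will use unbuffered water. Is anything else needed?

Repeat the screen in MOPS before choosing. Phosphate slows copper reduction roughly tenfold in some LPMOs and shortens their working life, while others barely respond. Your ranking could reflect tolerance of a buffer the mill will never use.

1. Record full progress curves in phosphate, MOPS and Bis-Tris at matched pH and temperature, diluting each enzyme until its initial slope is resolved. Report that slope and total turnover separately.
2. When a curve levels off with peroxide left, add fresh enzyme. Renewed consumption indicates inactivation.
3. Vary ascorbate from 25 to 800 µM, then vary fiber loading. One reduction supports many cleavages, so slow reduction matters mainly when reductant or accessible substrate is scarce. A buffer gap that widens as either falls suggests limiting reduction. Confirm it by anaerobic stopped-flow fluorescence if you can.

That dependence is inferred for phosphate, and few enzymes have been examined, so test all four and apply no common correction. Finally, check your leading candidates in mill water, since organic buffers might themselves protect the enzyme.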